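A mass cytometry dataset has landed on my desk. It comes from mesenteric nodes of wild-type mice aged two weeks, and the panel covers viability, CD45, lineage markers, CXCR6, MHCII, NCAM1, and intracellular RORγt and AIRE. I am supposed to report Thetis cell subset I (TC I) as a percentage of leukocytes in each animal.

I should define TC I as lineage-negative, CXCR6−, MHCII-high, NCAM1+ events without any RORγt cutoff, then divide by live CD45+ singlets and multiply by 100. These cells make so little RORγt that a reporter misses around half, most of which escape fate mapping too. A metal-tagged antibody is unlikely to do better, because the protein itself is scarce. I don't know the exact loss on this instrument, so I will inspect RORγt within the finished gate and look for AIRE in the negative cells as support for their identity.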